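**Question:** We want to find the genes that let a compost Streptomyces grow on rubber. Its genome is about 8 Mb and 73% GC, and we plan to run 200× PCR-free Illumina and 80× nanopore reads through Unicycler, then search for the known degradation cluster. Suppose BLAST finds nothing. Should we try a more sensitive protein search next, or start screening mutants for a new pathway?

**Best answer:** Both options assume that everything in the cell reached the file you are searching. Yet any process that copies varied sequences can shortchange some, and it shortchanges the same ones however long you run it. In genotyping by DNA melting, a variant under a primer can make two alleles look like one, probably because one chromosome copies poorly.

Your vulnerable step is the Illumina sequencing, which probably underrepresents parts of so GC-rich a genome. Unicycler builds its graph from those reads and uses long reads mainly to untangle it. You could spend months hunting a new pathway when the familiar one was simply left out.

At extreme GC, such hybrids can omit whole clusters, even with deep PCR-free data. Labs report mixed results, so test your strain first. Assemble the nanopore reads alone with Canu and polish with Pilon, since uncorrected indels can hide protein matches. Align the two assemblies as nucleotides and search both. Then map the raw long reads to a genome carrying the cluster. Coverage throughout indicates that you have it. Start the mutant screen only if the long-read assembly and raw reads both lack it.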